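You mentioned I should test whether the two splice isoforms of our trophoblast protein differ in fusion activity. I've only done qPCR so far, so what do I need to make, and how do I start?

You need two expression plasmids, one per isoform, identical except for the spliced region.

1. Confirm both full coding sequences by RT-PCR and sequencing from your trophoblast RNA, since qPCR only sees a short stretch. Check whether either loses the signal peptide or membrane anchor.

2. Clone each, untagged, into pcDNA3.1 with the same Kozak sequence and its own stop codon, then sequence the plasmids. Keep GFP on a separate plasmid, since a downstream IRES-GFP may make a weak isoform look inactive. Order synthetic inserts if one isoform is rare. If you lack an antibody recognising both, also make HA-tagged versions, and check that each fuses like its untagged counterpart.

3. Transfect 293T cells at about 70% confluence in 24-well plates, using 400 ng of construct and 100 ng of GFP plasmid. Include empty vector and syncytin-1 as controls.

4. At 24 and 48 hours, stain with Hoechst and score, blind, the fraction of nuclei in green cells that lie in syncytia of three or more nuclei. Do three independent transfections.

5. Compare protein levels by Western and, ideally, surface staining, so that poor expression isn't mistaken for poor activity.

Include a 1:1 mixture too, compared with each isoform plus empty vector, because one may inhibit the other. If neither fuses but syncytin-1 does, 293T may lack a receptor or partner, so try BeWo cells, allowing for their background fusion.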